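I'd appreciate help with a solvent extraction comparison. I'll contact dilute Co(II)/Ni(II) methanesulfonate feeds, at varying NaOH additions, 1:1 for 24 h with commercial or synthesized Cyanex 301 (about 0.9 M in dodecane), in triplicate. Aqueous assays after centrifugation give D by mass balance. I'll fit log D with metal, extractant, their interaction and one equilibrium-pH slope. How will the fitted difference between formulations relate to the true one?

The fitted difference should be a good estimate of the true difference between the formulations at the same equilibrium pH, over the range where D is measurable. Because you include the interaction, you will get a separate difference for Co and for Ni.

The assumption worth weighing is the single pH slope. It would distort the comparison appreciably if the true slopes differed and the groups also sat at different pH values, with a bias of roughly the slope error multiplied by the pH offset. Here both metals are divalent, both formulations have the same active acid, and extraction releases two protons per metal ion, so all four slopes should be near 2. Methanesulfonate complexes these metals weakly, and dilute metal barely depletes 0.9 M extractant. Differences in purity should therefore mainly shift the intercepts. As a rough illustration, a slope error of 0.2 across an offset of 0.2 pH units gives only 0.04 in log D, or about 10% in D.

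Fit against measured equilibrium pH, and report each metal's contrast with its confidence interval. A difference of 0.3 log units means a twofold change in D, equivalent to about 0.15 pH units, while the interaction gives the change in the log Co/Ni separation factor. Cyanex 301 extracts both metals strongly, so treat raffinates below the quantification limit as lower bounds on D and base the comparison on the acidic points with quantifiable metal.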